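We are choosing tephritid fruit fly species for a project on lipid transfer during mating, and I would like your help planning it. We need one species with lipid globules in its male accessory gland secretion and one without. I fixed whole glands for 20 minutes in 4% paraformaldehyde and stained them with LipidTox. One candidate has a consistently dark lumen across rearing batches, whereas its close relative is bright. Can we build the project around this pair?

Puncture glands of the dark species and stain them again before you commit. An intact, fixed wall can keep dye from the secretion in one species while a close relative stains well. New rearing batches would carry the same barrier, and the bright species proves only that your reagents and microscope work. Until the secretion has met the dye, its status is unknown.

1. Dissect mature virgin males of both species and fix the glands as before. Pierce or cut the epithelium of some, leaving others intact. The opened glands of the bright species will tell you whether globules survive the handling.
2. Stain for an hour with LipidTox at 1:50 in PBS. Do not replace the cut with detergent or solvent, since either can remove lipid.
3. Use transmitted light to make sure the secretion has not drained away, then image close to the opening.
4. Stain further opened glands of both species with LysoTracker Deep Red at 1:100 for an hour. Although it is not lipid-specific, it checks for a failure peculiar to the first dye.
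5. Examine the lumen by bright-field and differential interference contrast (DIC), including living glands if possible. Crowded globules in a lumen that would not stain suggest dye exclusion, but appearance alone cannot identify lipid.

If LipidTox labels luminal structures after opening, the trait is present and you need another candidate. If exposed contents remain negative with both dyes, and DIC shows nothing like the relative's globules, you have your pair. If the methods disagree, the status remains unknown.

Report the intact, opened, DIC and second-dye findings together. Describe a confirmed negative as having no detectable neutral lipid structures, because those males could still transfer polar or finely dispersed lipid. The evidence on this barrier is sparse, so only your own intact and opened glands can show whether it affects these flies.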